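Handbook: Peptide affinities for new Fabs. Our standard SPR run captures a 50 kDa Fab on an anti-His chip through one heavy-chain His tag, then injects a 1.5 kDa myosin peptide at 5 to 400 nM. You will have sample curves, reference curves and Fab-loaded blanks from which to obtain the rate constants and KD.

A single tag holds a protein over thirty times heavier than the peptide, so losing 1% of the Fab cancels a third of the maximum signal. Binding can apparently trigger such loss, which peptide-free blanks cannot correct.

1. Subtract reference and blanks, exclude reference binding, and look for sagging or negative tails that worsen with concentration. Fit globally only if neither appears, since they bias both rates.
2. Otherwise, trim association before the downturn, where loss takes over. Fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration gives ka.
3. Fit dissociation separately from injection end to R = A × exp(−kd × t) + offset. Permit negative offsets, because the baseline has fallen.
4. Calculate KD = kd/ka. For unresolvably fast rates, obtain only KD from the plateaus before any sag.
5. Vary the windows and omit 400 nM, because this workaround is approximate and not independently validated. If estimates shift, use biotin capture.
6. Record exclusions, format and capture method, since each affects the answer.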